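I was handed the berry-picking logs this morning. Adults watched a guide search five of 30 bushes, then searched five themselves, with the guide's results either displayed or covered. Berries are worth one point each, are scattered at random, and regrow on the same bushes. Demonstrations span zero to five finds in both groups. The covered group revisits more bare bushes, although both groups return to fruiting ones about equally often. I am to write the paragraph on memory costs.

The extra errors are revisits to bare bushes, while the fruiting ones are retained. Forgetting the failures could do that, but so could a few people retracing the guide's entire search. The means would look alike, so I need individual strategies first.

I'll plot each person's skipped berries (M) against bare revisits (F). Then I'll flag exact copies, ignoring five-find demonstrations, and total avoidance, ignoring zero-find ones. Showing a pattern on half or more of eligible trials earns that label. I'll vary the threshold and compare prevalence across conditions.

Accidental copies should be rare. Remembering two berries and guessing three bushes gives a match once in C(28, 3) = 3,276 tries. Copiers' errors should also peak after poor demonstrations and vanish after perfect ones.

Expected loss is (1−p)M + pF, with p the chance of fruit on an unsearched bush. If setting copiers aside closes most of the gap, my paragraph will describe that subgroup. The split is only descriptive, since covering influences who copies. Explaining their behaviour would take interviews and separate recall tests for places and outcomes.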